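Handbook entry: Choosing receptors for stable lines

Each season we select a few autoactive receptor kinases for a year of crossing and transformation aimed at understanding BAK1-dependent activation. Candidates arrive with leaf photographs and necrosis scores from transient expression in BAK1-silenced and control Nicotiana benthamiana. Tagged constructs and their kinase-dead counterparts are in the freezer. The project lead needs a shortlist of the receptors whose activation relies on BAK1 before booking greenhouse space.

Shortlist a receptor only after checking its abundance and, if silencing lowers it, confirming the requirement with dominant-negative BAK1. Ranking by lost necrosis alone could commit a year to a protein that merely accumulates poorly without its partner.

1. Compare receptor amounts in silenced and control leaves. Include P19, harvest at about 40 hours, before collapse, and immunoprecipitate from equal total protein, because crude extracts may show nothing. A fall confounds the necrosis score, whereas steady or higher levels remove this concern. An abundant kinase-dead version is no reassurance: SOBIR1 rises when inactivated but falls when BAK1 is silenced.
2. In unsilenced plants, pair the receptor with a neutral control, wild-type BAK1, untagged BAK1 D416N or untagged BAK1 C408Y. Start at OD600 0.5 per construct and 1 for P19. The variants compete with native BAK1 without removing it. D416N is kinase-dead, while C408Y impairs immunity but keeps most kinase activity.
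3. Immunoprecipitate the receptor and stain the gel with Pro-Q Diamond, then Sypro Ruby. Divide its Pro-Q intensity by its Sypro intensity and set the neutral control to 100%. This stops a thin band from passing for a poorly phosphorylated one. Include kinase-dead receptor to show background.
4. Confirm comparable receptor amounts, adjusting the inoculum if necessary, because necrosis also depends on dose. Advance candidates for which the variants give less death and a lower ratio than wild-type BAK1.
5. Try the variants on a ligand-triggered response, such as Cf-4 with Avr4, to see whether the requirement extends beyond autoactivity.

Evidence for the abundance drop comes from one overexpressed receptor in one host, so measure every candidate. Silencing stunts plants and may affect other SERKs. Check receptor transcripts and an unrelated membrane protein before recording a candidate as destabilised. These tests do not establish direct phosphorylation by BAK1.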